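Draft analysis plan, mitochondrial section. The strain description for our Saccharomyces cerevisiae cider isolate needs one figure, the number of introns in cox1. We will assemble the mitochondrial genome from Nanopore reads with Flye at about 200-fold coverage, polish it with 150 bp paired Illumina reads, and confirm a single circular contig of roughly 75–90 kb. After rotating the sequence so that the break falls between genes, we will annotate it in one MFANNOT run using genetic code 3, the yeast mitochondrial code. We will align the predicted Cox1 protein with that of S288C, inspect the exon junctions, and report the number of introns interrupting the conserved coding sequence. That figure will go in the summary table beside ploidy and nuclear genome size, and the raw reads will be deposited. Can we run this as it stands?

The first thing that could distort the count is the assembly. Yeast mitochondrial DNA is AT-rich and scattered with repeated GC clusters, which confuse short reads, but Nanopore reads span such repeats and 200-fold coverage is ample. Much of the DNA exists as linear concatemers, so Flye could return a duplicated sequence, but your size check would expose a doubled genome. A break inside cox1 would hand the annotator two partial genes, and your rotation prevents that.

Next I would worry about homopolymer errors, since a frameshift could make an exon appear to end early. Illumina polishing is weakest in the repetitive spacers, however, and the cox1 exons are distinctive enough for 150 bp pairs to map well. Code 3 is also correct, so MFANNOT will read TGA as tryptophan and continue through it.

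What MFANNOT then has to work through is a conserved coding sequence split by long group I and group II introns, several carrying their own reading frames continuous with the upstream exon. It could extend an exon into one of these, or skip a very short exon and merge two introns. That would change your number, but the first mistake would leave an insertion in the predicted protein and the second a gap. Cox1 should be nearly identical to that of S288C, so your alignment and junction inspection would reveal either. Your isolate may well have a different set of introns from S288C, but the spliced proteins remain comparable, and counting interruptions of the coding sequence avoids any ambiguity about elements nested inside them. Repeating the annotation on the same input would add nothing.

Each plausible route to a wrong count is already covered by a step in your plan. I am confident you can run it as it stands.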